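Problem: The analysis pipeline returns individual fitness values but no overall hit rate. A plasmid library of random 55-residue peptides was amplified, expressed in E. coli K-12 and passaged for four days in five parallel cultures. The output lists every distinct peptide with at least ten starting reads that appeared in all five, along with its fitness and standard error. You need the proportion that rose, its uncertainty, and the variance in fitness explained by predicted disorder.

Diagnosis: Establish how many independent peptides you have before dividing hits by rows. Library construction and replication errors can generate relatives a residue or two apart. These can easily have ten reads and appear in five cultures. One family may account for a fifth of the output, raising the rate if it wins and lowering it if it loses. Either way, it exaggerates precision and can control the regression. Redundancy is not well established across libraries, so measure yours.

Fix: Make families the unit of analysis.

1. Calculate the Hamming distance, or number of differing residues, for every pair. Include the constant flanks, and switch to edit distance if lengths vary.
2. Draw a histogram. Unrelated pairs should center near L(1 − Σp²), where L is the random length and p denotes residue frequencies. That is about 52 here, whereas relatives lie near zero.
3. Join any pair within a cutoff, letting chains of links form families. Sweep the cutoff and settle where membership stops changing. If it never settles, examine alignments and present results at several cutoffs.
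4. List family sizes and see how many apparent hits fall in the biggest. If all families have one member, counting rows is valid.
5. Keep the member with the highest w = 1/SE² as each family's representative. Picking by fitness would favor lucky measurements. Divide significantly rising representatives by families, calculate a binomial interval from those counts, and give both sequence and family totals.
6. Model fitness against disorder with a random intercept for family. For R², reduce each variable to its family mean, Σwx/Σw, and weight families by Σw. Check the conclusion with representatives only, because abundant singletons shrink mixed-model residuals.

Remaining limits: The rate covers detectable families. Harmful peptides may have dropped below ten reads before the first sample, and rising shows only that a lineage outpaced the population mean.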